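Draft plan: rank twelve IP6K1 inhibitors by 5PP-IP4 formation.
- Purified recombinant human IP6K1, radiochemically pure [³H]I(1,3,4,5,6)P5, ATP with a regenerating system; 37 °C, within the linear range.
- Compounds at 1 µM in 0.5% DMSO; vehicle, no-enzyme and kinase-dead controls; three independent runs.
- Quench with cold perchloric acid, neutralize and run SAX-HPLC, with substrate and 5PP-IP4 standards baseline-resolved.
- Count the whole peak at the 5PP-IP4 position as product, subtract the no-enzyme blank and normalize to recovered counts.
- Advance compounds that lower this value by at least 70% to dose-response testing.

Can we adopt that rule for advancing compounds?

The rule depends on whether counts in that peak track IP6K1 activity. Radiochemically pure substrate and baseline separation make contamination or substrate tailing unlikely, and the no-enzyme blank removes what background remains. The kinase-dead preparation would expose a copurifying activity, while normalizing to recovered counts corrects for general losses during neutralization and injection.

Peak identity deserves more thought. This substrate offers several phosphates, and IP6K1 may pyrophosphorylate more than one position, giving a PP-IP4 isomer that could coelute with the standard. Retention time alone would therefore be weak support for a claim about positional specificity. Here, though, any such isomer is still made by IP6K1 from the same substrate at the same active site. A 70% fall in their sum remains evidence of substantial inhibition, which is what advancement requires. Resolving the isomers would be unlikely to change the shortlist.

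Further phosphorylation could drain the peak, but working within the linear range limits that concern. Acid can hydrolyze pyrophosphates, yet the quench is cold, and a similar fractional loss in treated and vehicle samples cancels in the comparison. The regenerating system keeps ADP from accumulating and driving the reverse reaction. A compound could conceivably inhibit the regenerating enzyme, but with ATP supplied and turnover limited, that is an unlikely route to so large a decrease. The vehicle control accounts for the DMSO.

As for the threshold, 70% inhibition at 1 µM corresponds to an IC50 of about 0.43 µM for an ordinary curve with unit slope. That value will depend on ATP concentration for competitive compounds, but all twelve face the same conditions. Three independent runs should distinguish clear passes from clear failures, even if close neighbors cannot be confidently ordered. Very potent compounds may bunch near complete inhibition, and separating them is the job of the dose-response step that follows.

None of these possibilities undermines the measurement as a way of choosing inhibitors. I would adopt the rule as written and advance the compounds that lower the value by at least 70%.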